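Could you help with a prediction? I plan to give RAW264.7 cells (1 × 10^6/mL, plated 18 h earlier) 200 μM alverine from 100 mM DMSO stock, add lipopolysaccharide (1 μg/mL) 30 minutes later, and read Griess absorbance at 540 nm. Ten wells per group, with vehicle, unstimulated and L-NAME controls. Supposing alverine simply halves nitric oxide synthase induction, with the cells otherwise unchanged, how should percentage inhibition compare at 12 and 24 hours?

Let's start with what Griess measures, which is the nitrite accumulated since we added LPS. Synthase takes a few hours to appear, and nitrite then builds up. If alverine halves the amount of enzyme throughout, it halves the production rate at every moment, and so halves the accumulated total whenever we sample.

Now suppose we got a misleading time course although the vehicle, unstimulated and L-NAME wells all looked fine. Working backwards, we would suspect that nitrite had stopped tracking enzyme. The vehicle wells might run short of arginine, letting the treated wells catch up and shrinking inhibition at 24 hours. Our controls wouldn't reveal that. But we expect roughly 30 to 70 μM nitrite by then, against about 400 μM arginine in DMEM and more in RPMI. Even allowing for nitrate, arginase and growth, we would need to consume most of that supply. With fresh medium at dosing, a large effect is unlikely.

The other blind spot is the colour reaction, because none of those controls contains alverine. Could the drug consume nitrite or add absorbance? It is a tertiary amine with no visible chromophore, and it is protonated in the acidic reagent, so it competes very poorly with the large excess of sulfanilamide. It would have to remove a sizeable fraction of the nitrite to matter, which is implausible. A nitrite standard spiked with drug would confirm this cheaply.

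So we predict about 50% inhibition at both 12 and 24 hours. The absolute gap between the groups will widen, but their ratio should hold. We should convert absorbance to nitrite and subtract the unstimulated value at each time before calculating the percentage, since leaving that background in would understate inhibition, especially for the smaller 12-hour signal.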